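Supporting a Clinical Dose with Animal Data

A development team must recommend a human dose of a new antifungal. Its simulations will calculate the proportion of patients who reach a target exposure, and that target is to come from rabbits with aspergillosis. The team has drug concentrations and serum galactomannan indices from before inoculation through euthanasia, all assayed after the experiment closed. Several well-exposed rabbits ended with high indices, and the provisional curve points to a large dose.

Nobody saw the pre-inoculation results before these rabbits were enrolled. Some uninfected rabbits are persistently antigen-positive, and if counted as nonresponders they can push up both the target and the human dose derived from it.

Before simulating, have someone unaware of treatment apply one baseline cutoff to all animals, taking 0.5 as a starting point and checking it against uninfected rabbits. Discard the positives' antigen data but keep their pharmacokinetics. Baseline subtraction is no dependable rescue, since background can conceal a response. Animals that turned positive only after inoculation remain.

Refit the exposure-response curve and take as the target the exposure matching a licensed drug's effect at human exposures. Report losses by group, along with the target obtained when everyone is included.

If too few animals remain, further work should have baselines read before surgery and again within a day before inoculation, with confirmed positives replaced before allocation. That timing is what preserves group sizes. Evidence on frequency is sparse, and only testing will show whether a given colony is affected.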